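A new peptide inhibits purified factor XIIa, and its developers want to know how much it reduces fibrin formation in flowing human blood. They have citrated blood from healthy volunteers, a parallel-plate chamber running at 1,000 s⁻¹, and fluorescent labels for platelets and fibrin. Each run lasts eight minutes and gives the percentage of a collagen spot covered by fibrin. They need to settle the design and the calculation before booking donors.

Start with what produces the signal. Let B be vehicle coverage above background, and let f be the fraction lost when FXIIa is blocked. The observable drop is Δ = B × f, which cannot exceed B.

On collagen alone, B is small at eight minutes, so Δ is small however good the peptide is. Immobilised tissue factor (TF) raises B. If TF bypassed FXIIa completely, f would be zero, which is the usual reason for omitting it. Under these conditions, however, f can remain appreciable, making the product larger with TF. Collagen/TF should therefore be the primary surface, and inhibition there need not be off-target.

The procedure follows from this.

1. To obtain both baselines, coat paired 2 µL spots of 50 µg/mL fibrillar collagen I for an hour. Rinse, overlay the downstream spot with about 500 pM TF, and block.
2. To raise B while preserving f, titrate TF with vehicle and corn trypsin inhibitor (CTI) until vehicle fibrin develops mainly during minutes four to eight.
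3. To separate the pathways, give each donor five conditions: vehicle, peptide, CTI (40 µg/mL at collection), inactivated factor VIIa (1 µM), and both reference blockers.
4. Recalcify at the inlet, using one part 63 mM CaCl₂/32 mM MgCl₂ buffer per ten parts blood.
5. Image both labels every two minutes, note fibrin onset, and count only fibrin brighter than platelet-bound fibrinogen.
6. Compute Δ = vehicle − inhibited coverage per donor and surface, followed by Δ(with TF) − Δ(without TF). Show baselines, and avoid dividing by those near background.

Verify that TF speeds fibrin formation, inactivated factor VIIa suppresses it, and dual blockade beats either blocker. Support is thin and findings vary between laboratories, so test the premise with CTI, adjusting TF if it has no effect. The argument cannot be assumed for venous shear, soluble or denser TF, or static plasma.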